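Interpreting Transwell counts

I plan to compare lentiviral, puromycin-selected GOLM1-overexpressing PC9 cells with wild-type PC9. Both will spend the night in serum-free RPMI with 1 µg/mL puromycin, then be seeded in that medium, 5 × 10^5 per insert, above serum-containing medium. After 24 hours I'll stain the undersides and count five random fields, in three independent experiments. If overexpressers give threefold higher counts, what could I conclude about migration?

A Transwell count works as a measure of migration when both populations stay healthy in the assay medium, so that equal seeding means equal numbers of cells able to move. I need to ask whether these two lines meet that condition.

The overexpressers carry puromycin resistance, but wild-type PC9 cells do not. At 1 µg/mL, puromycin is in the usual selection range, which kills sensitive cells over roughly two to three days. Here they get a night of it plus another 24 hours, around 40 hours altogether. Even if the lower chamber dilutes the drug, translation will already have been inhibited overnight, and survivors will attach and crawl poorly. Seeding equal numbers of dye-excluding cells would not fix that. A threefold difference requires losing only two thirds of the control's migrating cells, which this exposure could easily achieve.

Could the lines also tolerate serum withdrawal differently? Possibly, but PC9 has constitutively active EGFR and serum is available below, so I doubt starvation alone would produce a threefold gap. It is minor beside a drug that poisons only one group.

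I could therefore conclude nothing about GOLM1 and migration from this result. I'd expect higher counts from the resistant line even if GOLM1 did nothing. I would remove puromycin from both lines a few days beforehand, omit it during starvation and the assay, and use an empty-vector line selected in the same way as the control. I'd also measure viable cell numbers in parallel wells over the same period. A difference that persisted would support increased migration.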